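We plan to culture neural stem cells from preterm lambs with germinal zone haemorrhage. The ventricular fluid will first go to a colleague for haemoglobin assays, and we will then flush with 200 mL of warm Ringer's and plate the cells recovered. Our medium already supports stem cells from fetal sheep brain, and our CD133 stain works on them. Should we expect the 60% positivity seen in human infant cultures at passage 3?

You might fear that the medium won't suit sheep, but your fetal cultures answer that.

Notice instead that you are second in line at a reservoir. Loose cells probably gather in its contents over time, so whoever empties it may take most of them, leaving relatively few for the person who rinses.

The human figure applies to undiluted haemorrhagic cerebrospinal fluid, which is the portion your colleague gets. Human lavage, the counterpart of your flush, gives nearer 25%. I can't give you a number for lambs, but I suspect that you would fall short and wrongly blame the species.

Ask to share the first draw, taken before any Ringer's goes in. Spin it at 370 × g for 10 minutes and, if the assay permits, give your colleague the supernatant while you plate the pellet. Keep the flush out of that culture. Grow it separately for the first few lambs, and stain both at passage 3, which should reveal whether sheep share the human advantage for the initial fluid.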